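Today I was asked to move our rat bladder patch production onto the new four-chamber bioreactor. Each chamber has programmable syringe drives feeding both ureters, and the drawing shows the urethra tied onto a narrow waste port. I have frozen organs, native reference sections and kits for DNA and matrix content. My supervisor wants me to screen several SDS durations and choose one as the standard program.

A quick screen would blame the detergent for damage caused by the plumbing. Tied to that port, every bladder would fill. I would expect thin walls, heavy collagen and glycosaminoglycan losses, and double or triple the DNA left by open drainage. Longer SDS would barely help, and I might conclude that clean scaffolds require a ruined matrix.

So I will remove each apex and leave the cut end unconnected, making sure that the chamber itself drains without backpressure. Each bladder will get 3 ml/min through 26-gauge ureteral needles. I must watch all four and unblock or enlarge any opening where liquid lingers.

My starting program will be 1% Triton X-100 for 6 hours, deionized water for 1 hour, 1% SDS for 2 hours and a deionized water wash for 24 hours. Only when everything drains will I look for the shortest SDS time that clears nuclei.

I have no evidence from this instrument yet, so I will compare DAPI staining, thickness, and DNA and matrix per dry weight with native tissue.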